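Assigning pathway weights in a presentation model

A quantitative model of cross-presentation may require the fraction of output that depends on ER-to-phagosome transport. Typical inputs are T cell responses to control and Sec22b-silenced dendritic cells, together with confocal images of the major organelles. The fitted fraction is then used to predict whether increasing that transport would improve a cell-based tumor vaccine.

The tempting estimate, 1 − (knockdown response/control response), includes every consequence of the hairpin. One possible consequence is near-complete loss of storage endosomes bearing insulin-regulated aminopeptidase (IRAP) and syntaxin 6, which ER and lysosome images do not reveal. IRAP deficiency is sufficient to accelerate phagosome maturation and depress cross-presentation despite continued ER delivery.

Before fitting, stain for both proteins together with Sec22b. Obtain confocal stacks at least ten planes deep, avoiding saturation and holding settings fixed. Plot each protein's mean intensity against residual Sec22b cell by cell.

Where both remain at control levels, this confounder is unlikely. Where both decline with Sec22b, the estimate may overstate the ER contribution by an unknown amount and should be reported only as the total knockdown effect. Marker loss supplies no numerical correction. Constrain the model with separate measurements of phagosomal calnexin or TAP and of maturation, ideally including IRAP knockouts.

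Support for the depletion is limited to one hairpin in mouse cells, and its functional role is unproven. Vaccine predictions should await rescue or knockout confirmation.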